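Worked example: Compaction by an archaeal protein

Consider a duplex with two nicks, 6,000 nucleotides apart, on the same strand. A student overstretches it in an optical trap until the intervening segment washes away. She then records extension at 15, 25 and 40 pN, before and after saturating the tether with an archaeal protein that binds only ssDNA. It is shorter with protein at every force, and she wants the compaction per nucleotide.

Ordinary subtraction is correct here. At each force, take the bare extension minus the coated extension and divide by 6,000. The unchanged duplex handles cancel.

Overstretched DNA can mislead when its peeled complement remains attached, since a protein may couple the strands so that each bears less tension and stretches less. In this construct, however, the complementary segment has washed away, leaving nothing to share the load. The student can therefore attribute the shortening to a change in the ssDNA's conformation. She should report each value with its force, because tension suppresses compaction.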